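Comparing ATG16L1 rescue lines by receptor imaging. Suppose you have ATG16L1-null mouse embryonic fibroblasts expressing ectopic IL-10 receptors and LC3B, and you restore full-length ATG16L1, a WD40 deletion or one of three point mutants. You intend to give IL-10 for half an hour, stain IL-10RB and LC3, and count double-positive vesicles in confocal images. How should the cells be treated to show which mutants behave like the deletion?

Pretreat all five lines with bafilomycin A1. IL-10 alone leaves internalised IL-10RB barely overlapping with LC3, giving you little to compare. With pretreatment, overlap becomes substantial in full-length cells and is lower in the WD40 deletion.

The best conditions are unsettled, so start with 75–100 nM for one to two hours, then add 50 ng/ml IL-10 for 30 minutes without removing the drug. Adjust dose or timing if the two controls fail to separate. Once they do, score the mutants against them and report "overlap under bafilomycin".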